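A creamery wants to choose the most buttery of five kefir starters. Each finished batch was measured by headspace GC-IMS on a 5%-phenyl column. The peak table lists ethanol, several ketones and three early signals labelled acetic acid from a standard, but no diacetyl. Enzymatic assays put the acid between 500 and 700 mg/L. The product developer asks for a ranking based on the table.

Each spot records when a compound leaves the column and how fast its ions drift. One compound can give several spots, and different compounds can share positions. On some setups, ethyl acetate matches two acetic acid spots and diacetyl a third, while the acid itself can remain invisible at 700 mg/L. The buttery compound needed for this ranking could therefore be listed as acid.

Other laboratories resolve these compounds, so check by running acetic acid, ethyl acetate, diacetyl and ethanol separately. Real acid signals should also appear wherever there is as much acid, so measure a similar milk ferment with little yeast and at least 700 mg/L. If the spots are missing, tentatively rename those matching your aroma standards, note the overlap, and take acid values from the assay.

Should diacetyl overlap the acid, try a drift tube near 120 °C or a polar column, then recheck the standards and an ethanol-rich kefir. Rank the starters once diacetyl is assigned, preferably with GC-MS confirmation.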